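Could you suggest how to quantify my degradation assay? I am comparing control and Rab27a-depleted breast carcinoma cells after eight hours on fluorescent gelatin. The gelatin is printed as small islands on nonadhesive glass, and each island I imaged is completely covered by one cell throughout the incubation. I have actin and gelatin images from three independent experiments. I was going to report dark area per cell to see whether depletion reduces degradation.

Go ahead with dark area per cell. That measure misleads when exposed gelatin lies between cells, because released protease can degrade it, and pooling blends this with degradation underneath. Distant spots then need their own count per cell-free area. Your cells cover their islands throughout, so there is no distant gelatin to degrade.

Apply one threshold to both groups, with the sample names hidden. Sum the dark area within the islands, divide by the number of cells, and compare the groups using one mean from each independent experiment.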